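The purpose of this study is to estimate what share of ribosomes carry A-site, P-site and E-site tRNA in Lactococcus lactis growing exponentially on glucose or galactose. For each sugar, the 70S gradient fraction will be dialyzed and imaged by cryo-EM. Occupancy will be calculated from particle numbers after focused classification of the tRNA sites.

Sample composition will be assessed before occupancy. This species carries long-form hibernation promoting factor, and in at least one strain, grids of dialyzed exponential-phase 70S material contain abundant 100S dimers. A tight extraction box would let each half pass as an independent ribosome, mixing hibernating particles into the denominator. Unequal dimer content could then be mistaken for a change in tRNA binding among single ribosomes.

For each preparation, we will count about 300 ribosomes in uncrowded parts of a screening grid made after dialysis. Only neighbors connected through their 30S subunits will qualify as dimers. The connection will be confirmed in 2D class averages, using boxes wide enough for both partners. The paired share will be twice the number of dimers divided by all ribosomes counted, and will describe the grid alone.

Where dimers are rare, we will classify as planned and state that background. Where they are common, we will separate paired from unpaired ribosomes first, report occupancy for each group, and base the sugar comparison on the unpaired group.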